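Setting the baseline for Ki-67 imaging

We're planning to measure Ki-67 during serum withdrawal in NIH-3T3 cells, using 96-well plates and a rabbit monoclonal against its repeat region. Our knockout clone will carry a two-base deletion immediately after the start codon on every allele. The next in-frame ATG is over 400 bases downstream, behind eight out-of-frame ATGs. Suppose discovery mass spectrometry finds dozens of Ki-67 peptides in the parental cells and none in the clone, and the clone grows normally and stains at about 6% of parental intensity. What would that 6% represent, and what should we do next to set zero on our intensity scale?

A zero control has to lack the thing the antibody binds, so let us follow what this clone could still make. The deletion spoils translation from the usual start, but it leaves the sequence encoding the repeats intact. Any protein that starts further along in the correct frame could carry all the antibody's binding sites.

The eight out-of-frame ATGs make that harder, because they should divert most scanning ribosomes. They are not a complete barrier, though. Ribosomes can pass weak starts, restart after a short reading frame, or begin at codons such as CTG. Altered splicing could also bypass the deletion. These routes are usually inefficient, but we only have a few percent to explain.

Does the mass spectrometry close that gap? Discovery runs favour abundant peptides, and a protein reduced about seventeenfold can drop from dozens of identifications to none. That result supports strong depletion without establishing absence. Normal growth does not help either, since cultured cells can divide without Ki-67.

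Of course, autofluorescence and nonspecific binding could also give 6%. Omitting the primary antibody would miss that antibody's own nonspecific binding, and starved parental cells may retain some Ki-67, so neither supplies a true zero. The distinction matters here because serum withdrawal drives Ki-67 towards the bottom of your scale. Subtracting real protein could make weakly positive cells look negative. Removing the DNA that encodes the binding sites avoids this, wherever translation starts.

Treat the 6% as background plus a real risk of shortened Ki-67. I think some residual protein is more likely than not, although these data cannot prove it. Make a clone lacking the entire repeat-coding region, confirm the deletion on every allele, and set zero from that clone, stained identically on each plate.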